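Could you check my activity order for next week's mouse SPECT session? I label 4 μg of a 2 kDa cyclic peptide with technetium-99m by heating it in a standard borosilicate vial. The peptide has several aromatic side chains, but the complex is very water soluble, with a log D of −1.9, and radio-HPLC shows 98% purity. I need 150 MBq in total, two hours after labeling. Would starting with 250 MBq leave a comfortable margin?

Probably not. With so little peptide, plain glass can keep over 80% of the product. Aromatic patches can stick despite a negative log D, and HPLC sees only what you withdraw.

Usable activity is starting activity × recovery × purity × decay factor. Until you have measured recovery, budget on less than 250 × 0.20 × 0.98 × 0.79, or about 39 MBq.

Switch to silanized vials and try 4, 15 and 30 μg with your usual volume and heating, alongside one untreated vial. Assay each withdrawn solution and emptied vial. Recovery is the decay-corrected withdrawn activity divided by the starting activity. The evidence on the size of this loss is thin, and these changes may not abolish it, so rely on those readings.

Extra peptide need not spoil your images, because tumor uptake can peak at intermediate molar activity. Labeling 15 μg, or 7.5 nmol, with 900 MBq gives 120 GBq/μmol, and you could inject part of that batch. Find your tracer's useful range by biodistribution, record the mass per mouse, and confirm recovery at full scale before ordering.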